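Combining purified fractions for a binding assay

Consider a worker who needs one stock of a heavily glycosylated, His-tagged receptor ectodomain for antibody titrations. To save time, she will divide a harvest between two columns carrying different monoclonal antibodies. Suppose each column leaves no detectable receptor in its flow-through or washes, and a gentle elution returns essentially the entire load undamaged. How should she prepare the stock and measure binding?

Products of different antibody columns need an epitope-by-epitope comparison when the columns recover only part of a mixed population. With HIV-1 Env trimers, for example, column choice can alter binding far from the capture site without any visible change in shape. Here, both columns receive the same harvest and return essentially all of it undamaged. Neither has selected a subset, so the eluates contain the same population and ordinary pooling is appropriate.

1. Combine the eluates and concentrate them to a volume suitable for the size-exclusion column.
2. Run size exclusion in the storage buffer. Collect the main receptor peak, leaving out aggregates and fragments.
3. Check purity on a gel. A broad band is normal for a heavily glycosylated protein.
4. Measure absorbance at 280 nm and calculate molar concentration as c = A/(εl), where ε is the protein's molar extinction coefficient and l is the path length.
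5. Mix the stock well and freeze it in single-use portions.
6. For the assay, coat plates with an anti-tag reagent, block them, and add the same concentration of receptor to every test well.
7. Wash, then add serial dilutions of each antibody in replicate. Include wells without receptor and wells with an irrelevant antibody.
8. Wash again and detect with a secondary reagent that doesn't recognize the capture layer. Subtract background and fit the titration curves.

Equal loading and a dilution range that covers both plateaus deserve the most care, because errors there distort the fitted midpoints. A reference antibody on each plate allows runs on different days to be checked against each other.

Separate antibody panels or glycan analyses of the two eluates would spend material on a selection that has not occurred. The worker should pool them and compare aliquots of the resulting lot directly.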